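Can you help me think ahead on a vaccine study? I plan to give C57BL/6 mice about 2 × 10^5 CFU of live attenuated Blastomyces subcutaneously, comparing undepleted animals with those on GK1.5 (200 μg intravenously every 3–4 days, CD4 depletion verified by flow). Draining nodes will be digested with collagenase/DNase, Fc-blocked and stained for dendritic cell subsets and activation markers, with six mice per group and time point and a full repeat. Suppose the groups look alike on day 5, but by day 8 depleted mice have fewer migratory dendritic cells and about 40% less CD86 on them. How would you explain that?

I start with what the cytometer reports, which is the number of recovered cells in a migratory gate and the anti-CD86 bound to each. If CD4 T cells had no influence on these cells, could the antibody alone produce this pattern?

Repeated doses of rat IgG could engage Fc receptors, carry endotoxin or cause inflammation as T cells are cleared. But those effects should be evident early, when most of the killing happens, and would tend to raise CD86. By day 5 the mice have already had about two doses and look like controls. A delayed reaction to rat IgG is also unlikely, because CD4 depletion suppresses that response. An isotype-treated group in the repeat would be a reasonable confirmation.

GK1.5 could also remove dendritic cells that express CD4. Those are mainly resident cDC2s, however, while skin-derived migratory cells carry little, and direct killing should likewise have shown by day 5.

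Finally, I wonder whether the gate's composition could mimic the change. Losing T cells distorts percentages of total node cells, and a shift between dendritic cell subsets can move average CD86. Your staining already allows absolute counts and CD86 to be compared within each subset, and Fc blocking and identical digestion make a large processing difference unlikely.

My explanation is loss of CD4 T cell help. Early migration and maturation are driven largely by innate recognition of the yeast, so the groups match on day 5. By day 8, expanded CD4 effectors in intact mice are supplying CD40L and cytokines such as IFN-γ and GM-CSF, sustaining dendritic cell recruitment, survival and CD86 expression. Depleted mice miss that reinforcement. The data would not separate reduced arrival from shorter survival, and CD40L blockade in intact mice would test the likeliest signal.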